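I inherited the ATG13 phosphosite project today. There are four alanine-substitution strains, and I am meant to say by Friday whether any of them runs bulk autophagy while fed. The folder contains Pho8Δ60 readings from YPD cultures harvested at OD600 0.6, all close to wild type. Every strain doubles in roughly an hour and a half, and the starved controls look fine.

That doubling time bothers me. Such cells retain only about two hours' worth of activated reporter, so modest induction could vanish into background, however well the growth rates match. The starved controls weren't being diluted by growth and cannot reassure me.

Before rejecting anything, I'll arrest all five strains in log phase with 200 mM hydroxyurea and measure protein-normalized activity at zero, four and eight hours. I'm looking for a mutant that rises while wild type holds steady. With only one allele as precedent, I'll also verify TORC1 activity by phospho-Sch9 blot.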